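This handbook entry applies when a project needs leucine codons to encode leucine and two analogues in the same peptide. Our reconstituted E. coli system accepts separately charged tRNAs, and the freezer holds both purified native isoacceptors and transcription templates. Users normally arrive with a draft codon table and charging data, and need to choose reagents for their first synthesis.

1. Transcribe all competing isoacceptors. Replacing just those with modified wobble uridines leaves strong native tRNAs that can invade the transcripts' codons.
2. Add hyperaccurate S12 ribosomes. They block third-position G:A pairing (anticodon first), but C:A survives, so step 1 remains necessary.
3. Compete equal amounts of isotopologue-charged tRNAs on each codon, omitting free leucine and its synthetase to prevent recharging.
4. Assign codons by each reader's fraction of the overlap-corrected peptide signal, because correct pairing does not guarantee dominance.
5. Verify the product mass with the analogues loaded, since they can shift the balance.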